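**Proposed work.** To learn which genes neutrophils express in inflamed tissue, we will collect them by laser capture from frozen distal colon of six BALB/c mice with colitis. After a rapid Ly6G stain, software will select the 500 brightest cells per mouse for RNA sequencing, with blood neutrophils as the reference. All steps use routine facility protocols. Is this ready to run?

**Colleague's review.** One stain decides everything that enters the tube. A stain that is exclusive among circulating cells need not be so in a solid organ, and whatever else it selects will lend its characteristics to the target. Retinal researchers meet this when glial cells expressing the neuronal marker βIII-tubulin migrate from cultured tissue, and their spread is read as axon growth.

Your equivalent of those glia is the distal colonocyte, which expresses Ly6G strongly even without inflammation, unlike its proximal counterpart. Choosing the brightest cells won't avoid it. Epithelial transcripts could thus be reported as genes that neutrophils switch on when they leave the blood.

Revise the selection before running. Use neutrophil elastase with EpCAM and DAPI, checking that the rapid stain preserves RNA. Capture only elastase-positive, EpCAM-negative cells with ring-shaped or lobed nuclei, clear of the epithelium. Test one pool before sequencing the rest: it should contain Csf3r and Cxcr2, with little or no Epcam or Krt8.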